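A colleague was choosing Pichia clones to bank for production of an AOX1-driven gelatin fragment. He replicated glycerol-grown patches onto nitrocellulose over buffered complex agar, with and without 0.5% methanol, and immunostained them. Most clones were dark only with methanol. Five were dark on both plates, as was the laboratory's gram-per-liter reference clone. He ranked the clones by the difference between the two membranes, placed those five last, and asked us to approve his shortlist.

Subtracting uninduced from induced staining is the customary way to rank clones, but here it may discard the best producers. A strong secretor can reach full darkness without added methanol, which gives it a difference near zero, while a modest secretor scores well. The reference clone would fail his test too. Slight derepression after glycerol, followed by protein accumulation and stain saturation, is a plausible but unproven explanation.

He should keep all five and repeat the blot with an empty-vector strain as the negative control. The methanol-free plates need a separate incubator, the cells must be washed off, and development times must match. If the empty vector also darkens, he should resolve phosphatase activity or nonspecific antibody binding first. Otherwise, the five remain candidates for high production.

He should then induce those five, his current favorites and the reference in liquid at matched density, and compare serial supernatant dilutions by Western blot. The clones to bank are those with the most intact product at unsaturated dilutions. We cannot approve the present shortlist.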